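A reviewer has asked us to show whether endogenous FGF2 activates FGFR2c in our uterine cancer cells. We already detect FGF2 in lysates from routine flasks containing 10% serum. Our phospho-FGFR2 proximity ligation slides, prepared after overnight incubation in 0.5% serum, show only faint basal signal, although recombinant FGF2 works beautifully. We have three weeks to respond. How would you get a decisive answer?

Most people would first raise the antibody concentration or extend amplification. Neither helps if starvation has removed the ligand. Your lysates came from fed cells, and your slides came from cells that may have lost their FGF2 while staying responsive to yours.

Move the main experiment into 10% serum. Wash subconfluent cultures and refeed for 16 hours, keeping a matched set in 0.5%. With 5 µg/mL heparan sulfate present, finish each set with 30 minutes of vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, or the combination. Score puncta per nucleus, and stain separate unstimulated wells from each set for FGF2.

If ligand and inhibitor-sensitive basal signal drop together in low serum, starvation probably interrupted the loop. Verify this rather than assuming it, since support is narrow and FGF signaling continues without serum in some other cancers. Added FGF2 may do little in fed cells that are already near maximal activation.

For the reviewer, add neutralizing anti-FGF2 versus matched IgG, plus FGF2 knockdown, to exclude serum as the source.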